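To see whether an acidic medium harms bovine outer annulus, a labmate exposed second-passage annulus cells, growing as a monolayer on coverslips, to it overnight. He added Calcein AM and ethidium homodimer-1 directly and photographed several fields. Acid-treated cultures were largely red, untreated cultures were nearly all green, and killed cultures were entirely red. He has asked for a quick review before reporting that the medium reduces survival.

These cells are growing in a single layer, directly exposed to the dyes. Calcein can miss living annulus cells when they are buried in dense tissue, which makes healthy pieces look dead, but a coverslip culture presents no such barrier. The green untreated cultures confirm that living cells take up the stain. His direct staining is therefore sound. He should calculate 100 × green/(green + red) for each culture, compare the groups across independent replicates, and report the reduced survival as planned.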